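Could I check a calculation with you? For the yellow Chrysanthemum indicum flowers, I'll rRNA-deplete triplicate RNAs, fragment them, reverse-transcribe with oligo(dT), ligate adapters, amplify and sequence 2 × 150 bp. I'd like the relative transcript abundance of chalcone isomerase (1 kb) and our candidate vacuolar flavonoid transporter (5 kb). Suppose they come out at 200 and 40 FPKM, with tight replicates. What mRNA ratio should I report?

Let's draw one molecule of each mRNA, 1 kb and 5 kb, each with a poly(A) tail, and follow them through the protocol. After rRNA depletion we fragment them, so the longer one gives about five times as many pieces. FPKM divides by length because it assumes that all those pieces can be sequenced.

But next we prime with oligo(dT). Only the piece carrying the tail gets copied efficiently, so each molecule contributes about one fragment, from its 3′ end, whatever its length. We have made a 3′ counting library, in which raw counts already track molecule numbers. Dividing by length then penalises the transporter fivefold for fragments it never contributed.

We can undo that by multiplying back. Chalcone isomerase gives 200 × 1 = 200 fragments per million, and the transporter gives 40 × 5 = 200. The counts are equal, and tight replicates only tell us that the same bias recurred each time.

Could other distortions restore a fivefold difference? Priming at internal A-rich stretches can add fragments, and PCR efficiency or mapping can differ between the two 3′ ends, especially if the UTRs are poorly annotated or close paralogues exist. These limit the precision of a comparison between genes, but they would have to favour the transporter about fivefold to rescue the original ratio, and we have no reason to expect that. The length error follows directly from the protocol.

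So we should report a chalcone isomerase to transporter mRNA ratio of roughly 1:1, rather than 5:1, using counts per million without length normalisation. We can confirm this by checking that coverage piles up at both 3′ ends. If we want conventional FPKM values, we should prime the fragmented RNA with random hexamers instead.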